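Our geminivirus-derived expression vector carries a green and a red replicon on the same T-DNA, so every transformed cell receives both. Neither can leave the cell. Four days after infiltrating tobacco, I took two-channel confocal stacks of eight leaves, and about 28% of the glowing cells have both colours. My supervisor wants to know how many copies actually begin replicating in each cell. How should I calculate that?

That percentage gives only a lower bound. Sharing a T-DNA equalises delivery, yet one colour may still supply far fewer founders. Doubles then become scarce, and assuming 50:50 can halve your estimate.

Return to the stacks and count green-only (G), red-only (R) and double (B) cells for each leaf. With independent Poisson founders, the fraction of red cells lacking green is exp(−λg), so λg = ln(1 + B/R). Likewise, λr = ln(1 + B/G). Report mean founders λ = λg + λr alongside the green share λg/λ, bootstrapping whole leaves for intervals.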